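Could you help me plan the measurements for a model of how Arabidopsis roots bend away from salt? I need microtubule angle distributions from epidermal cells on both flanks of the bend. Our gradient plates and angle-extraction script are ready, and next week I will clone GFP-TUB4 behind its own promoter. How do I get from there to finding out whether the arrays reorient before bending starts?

Most people would transform that construct, pick seedlings with crisp cotyledon arrays and start filming. However, wild-type GFP-TUB4 labels shoot microtubules while staying cytosolic in roots, so your script would extract angles largely from cell edges and noise. Extra transformants are unlikely to help, and 35S expression impairs growth.

1. Before cloning, change the phosphorylation site Thr166 to alanine, numbered from tubulin's first methionine. This T166A substitution is what gives you strongly labelled root filaments. Retain N-terminal GFP and about 1.5 kb of native promoter.
2. Screen roughly ten lines in the root zone that bends. Score filament crossings per micrometre, and confirm the filaments with a second label.
3. Check elongation, skewing and cell-file twisting against untransformed plants without salt. No growth defects are reported, but only qualitatively, and skewing could mimic your response.
4. Film both flanks on gradient and control plates, then compare when angles shift with when curvature begins.

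Confirm the timing with an independent marker before fitting your model, since this reporter's dynamics remain unvalidated.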